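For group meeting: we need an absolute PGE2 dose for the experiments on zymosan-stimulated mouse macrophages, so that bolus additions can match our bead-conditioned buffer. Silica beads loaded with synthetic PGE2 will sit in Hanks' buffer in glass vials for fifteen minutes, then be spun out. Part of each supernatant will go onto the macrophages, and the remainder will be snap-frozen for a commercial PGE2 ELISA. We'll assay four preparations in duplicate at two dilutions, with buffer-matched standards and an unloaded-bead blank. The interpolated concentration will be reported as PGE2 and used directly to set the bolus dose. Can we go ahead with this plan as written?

A PGE2 ELISA would normally be expected to measure synthetic PGE2 in a simple salt solution well. For the reported dose to be misleading, the beads would have to release something that the antibody counts but the macrophages treat differently, or the assayed portion would have to differ from the portion applied.

The most plausible chemical route is dehydration to PGA2 or isomerization on the silica surface. Such changes are favored by strong acid or base, heat and prolonged exposure, whereas fifteen minutes in Hanks' buffer followed by snap-freezing offers little opportunity. Nothing described suggests harsh loading conditions, and PGA2 generally reacts weakly in these assays, so its formation would mainly lower both the reading and the available PGE2. Cross-reacting cellular prostanoids are excluded because the sample never contacts cells or zymosan.

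Adsorption to the glass or incomplete release would change the concentration, but measuring the final supernatant already accounts for both. Residual loaded beads could keep delivering PGE2 to the cells, although dense silica sediments readily and the spin should make this minor. Interference from the buffer or leached silica is addressed by the matched standards and unloaded-bead blank, while the two dilutions will expose readings that fail to scale. Four preparations in duplicate give a reasonable estimate of batch variation for setting a dose.

None of these failure routes fits the conditions better than the straightforward reading, so the plan can go ahead as written, with good confidence. The dilution-corrected concentration can be reported as PGE2 and used to set the bolus, within ordinary ELISA precision.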